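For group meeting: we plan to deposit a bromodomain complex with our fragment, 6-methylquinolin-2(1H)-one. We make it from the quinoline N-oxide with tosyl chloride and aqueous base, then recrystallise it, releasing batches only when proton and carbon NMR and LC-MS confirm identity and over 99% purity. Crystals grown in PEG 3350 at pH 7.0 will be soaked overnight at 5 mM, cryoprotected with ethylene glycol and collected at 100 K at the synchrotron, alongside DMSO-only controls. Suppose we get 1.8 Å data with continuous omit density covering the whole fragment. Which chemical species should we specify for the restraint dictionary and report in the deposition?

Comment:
We should start with whether the bottle could hold something other than the name on it. Tosyl chloride activates the N-oxide but also releases chloride, so a 2-chloroquinoline is a conceivable by-product, and leftover N-oxide would have the same mass as our product. LC-MS would readily distinguish the chloride, however, and NMR would distinguish the N-oxide. A trace impurity can matter in a 5 mM soak if it binds far more tightly, but neither offers the paired donor and acceptor that suit our fragment to the acetyl-lysine pocket.

Our solvents can occupy that pocket too, since both DMSO and ethylene glycol bind bromodomains. Each has only four non-hydrogen atoms, though, so neither would explain continuous omit density over a flat, twelve-atom bicycle, and we will have the DMSO-only crystals for comparison. Nor do we have much reason to expect a reaction during the experiment. Quinolinones can dimerise under ultraviolet light, but a dimer would look quite different in the map, and our fragment has no carbon-halogen bond or similarly fragile group for X-rays to cleave at 100 K.

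That leaves the tautomer and charge. At 1.8 Å we will not see the hydrogen or measure the carbon-oxygen distance independently of the restraints, so chemistry has to decide. Simple 2-quinolinones strongly favour the lactam over the hydroxyquinoline in water, and a remote methyl will not reverse that. Protonation needs strong acid and deprotonation needs a pH far above 7.0. The pocket should reinforce this preference, with the conserved asparagine donating a hydrogen bond to the carbonyl and potentially accepting one from the NH.

We will specify and deposit neutral 6-methylquinolin-2(1H)-one, C10H9NO, with hydrogen on N1, a C2 carbonyl and a planar ring system, generating the dictionary from the SMILES string Cc1ccc2NC(=O)C=Cc2c1. We can be very sure of that assignment, and it calls for no experiments beyond those already planned.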